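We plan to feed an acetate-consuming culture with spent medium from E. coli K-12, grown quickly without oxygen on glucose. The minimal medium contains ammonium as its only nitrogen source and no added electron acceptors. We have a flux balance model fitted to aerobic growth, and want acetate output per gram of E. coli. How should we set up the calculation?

Nitrate respiration is the usual worry, but your medium contains none.

I would look instead at using a fit from one regime in another, since it preserves the first regime's properties as though they were constants. A moisture percentage devised for artificial soil, for instance, leaves worms short of water in natural soils that hold it more tightly.

Your model preserves aerobic ATP maintenance. Paying that bill by fermentation can exaggerate product formation per gram of cells, so your second culture could be underfed.

Replace it before calculating. The total is around 70 mmol ATP/gDW/h in fast aerobic growth, but around 20 anaerobically, with little dependence on growth rate. Gather anaerobic rates at several growth rates. Close oxygen, fix measured growth and succinate secretion, and find the maintenance at which minimum glucose uptake matches each measurement. Put the fitted intercept in the maintenance reaction and the slope in the biomass reaction. Not every laboratory finds this gap, so check against acetate measurements excluded from fitting.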